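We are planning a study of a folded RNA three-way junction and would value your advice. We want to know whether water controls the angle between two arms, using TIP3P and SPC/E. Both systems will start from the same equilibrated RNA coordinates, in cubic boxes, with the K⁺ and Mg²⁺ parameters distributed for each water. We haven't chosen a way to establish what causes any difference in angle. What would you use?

A different starting fold would be most people's first suspicion, but you are using the same coordinates. My concern is that each model comes as a bundle. Exchanging bundles tests all their contents together, and a less conspicuous member can be responsible for what seems to be the work of the main one.

Your bundles contain water and two cations. A junction brings charged backbones close together, so altered cation binding could change the angle, and you would report it as hydration.

In plain A-RNA duplexes, the higher inclination in SPC/E is mostly the work of its paired potassium parameters, which increase contact with the major groove and phosphates. The evidence is slim, and it cannot be assumed to cover folded RNA or divalent ions. I can't tell you which way your angle would move, or whether it would move at all.

To find out, simulate each water with each complete ion set, using the two unconventional combinations for diagnosis alone. Match the boxes and the number of every ion species. Count bound K⁺ and Mg²⁺ separately, with cutoffs from each one's distance distribution, since identical concentrations may give different occupancies. Magnesium exchanges its ligands very slowly, so use the same set of initial placements in every condition and check that the answer holds across them.

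If ion parameters are responsible, angle and binding should move with the ion set. Attribute to water only the difference that remains at fixed ion parameters, and report an interaction if the swap acts differently in the two waters.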